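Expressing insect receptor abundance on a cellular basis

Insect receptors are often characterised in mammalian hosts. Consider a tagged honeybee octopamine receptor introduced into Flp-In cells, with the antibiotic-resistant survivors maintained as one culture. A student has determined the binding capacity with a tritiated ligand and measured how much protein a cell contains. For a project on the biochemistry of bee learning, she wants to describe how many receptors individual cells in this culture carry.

The average is M = 0.602 × Bmax × P, for Bmax in fmol/mg and P in picograms per cell. Calling this the content of a typical cell requires further evidence. Neither a defined genomic site nor drug resistance guarantees even expression, and certain receptors yield cultures ranging from unstained to intensely stained cells. How commonly this occurs is uncertain.

The student should therefore image the tag, identify every cell by its nucleus and judge positivity against the parental host. She should use chilled live cells and an extracellular tag if the ligand binds only at the surface, or permeabilised cells if it reaches all receptors. Background-corrected intensities, scaled to a mean of M, then estimate individual counts. When a fraction f is negative, expressers average M/(1 − f).

Until then, she should report the shape as unknown. Any model should compare f = 0, 0.25 and 0.5, with expresser coefficients of variation from 0.35 to 1.5, as illustrative cases sharing the same M. Conclusions that vary among them require measurement. She can settle on a narrow distribution if staining reveals one tight positive peak.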